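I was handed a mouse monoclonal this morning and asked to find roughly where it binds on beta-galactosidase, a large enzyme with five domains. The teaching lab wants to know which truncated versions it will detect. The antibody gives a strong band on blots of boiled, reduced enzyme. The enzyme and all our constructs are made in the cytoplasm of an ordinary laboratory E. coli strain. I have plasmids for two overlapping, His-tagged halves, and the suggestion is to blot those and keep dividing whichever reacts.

My first question is whether I can trust a blank half. With antibodies that recognize glycans, a large fragment can be negative while a domain within it binds well, possibly because the boundaries alter exposure or sugar processing. In that setting I would test every domain regardless of its parent's result.

This enzyme, however, comes from ordinary E. coli cytoplasm and has no N-linked glycans. The antibody also recognizes it boiled and reduced, which points to a continuous stretch of amino acids. Neighboring domains are unlikely to hide that stretch on a denaturing blot. Successive halving is appropriate, and there are no glycans to digest or knock out.

I will proceed as follows.

1. I will express both halves and the full enzyme in a host lacking its own beta-galactosidase, with an empty vector as the negative control.

2. I will run boiled, reduced samples on duplicate blots, probing one with the monoclonal and the other with an anti-His antibody. A blank lane counts only if the tag shows a comparable amount of protein at the expected size.

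3. If one half reacts, I will set the other aside and split the positive half into overlapping pieces. If both react, I will examine their overlap first. If neither does, I will make a fragment that extends well across the junction.

4. Once the region is down to about fifty residues, I will order overlapping peptides covering it and test them by ELISA.

5. I will preincubate the antibody with the best peptide and check that this blocks the band from the full enzyme, while an unrelated peptide does not.

I can then tell the teaching lab that truncations retaining that stretch should be detectable on their blots. The two plasmids already in the freezer are the right place to begin.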